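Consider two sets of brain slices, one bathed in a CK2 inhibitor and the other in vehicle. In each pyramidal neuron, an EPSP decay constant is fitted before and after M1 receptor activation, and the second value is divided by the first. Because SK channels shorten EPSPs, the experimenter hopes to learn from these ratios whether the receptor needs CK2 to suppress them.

Write the ratio as R = 1 + Δ/(τ + d), where τ is untreated decay, d is inhibitor-induced slowing and Δ is agonist-induced slowing. Since d can arise independently of SK, enlarging the denominator and limiting Δ, R can approach 1 despite continued channel inhibition. Reporting only R conceals d.

Voltage-clamped tail current instead sums SK and other currents. Subtracting what survives 100 nM apamin isolates SK, giving F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Measure this in both sets, since CK2 dependence predicts F nearer 1 with inhibitor.

Evidence across laboratories is inconsistent, so estimate d yourself by inhibitor wash-in.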